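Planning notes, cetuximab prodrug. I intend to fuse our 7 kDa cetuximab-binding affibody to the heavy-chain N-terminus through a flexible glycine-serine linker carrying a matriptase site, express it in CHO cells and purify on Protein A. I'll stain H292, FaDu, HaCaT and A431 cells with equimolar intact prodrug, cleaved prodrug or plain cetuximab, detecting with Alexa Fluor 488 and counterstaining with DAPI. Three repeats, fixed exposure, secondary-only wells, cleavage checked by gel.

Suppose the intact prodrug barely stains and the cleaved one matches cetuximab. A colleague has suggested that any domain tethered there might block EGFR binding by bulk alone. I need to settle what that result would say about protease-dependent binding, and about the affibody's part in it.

The comparison of intact and cleaved material uses the same protein, and recovery to cetuximab's level shows that the antibody is functional. Weak staining could mislead if the fusion hid the secondary antibody's epitope, but a small N-terminal domain is far from the Fc and should not appreciably affect anti-Fc or polyclonal anti-human IgG detection.

The colleague's suggestion requires more thought. An N-terminal appendage sits near the binding site and can slow association. To explain this result, however, bulk would have to remove nearly all binding of a high-affinity antibody, even on EGFR-rich A431 cells. A 7 kDa domain on a flexible linker can swing aside, and antibodies commonly tolerate larger N-terminal fusions. An inert domain would be expected to cause a modest loss, perhaps a fewfold. A domain that binds the paratope behaves differently: tethering holds it at a high local concentration, roughly in the high micromolar to millimolar range, where it competes strongly with EGFR. Cleavage removes that advantage and lets it dissociate.

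The result would therefore demonstrate protease-dependent cell binding at the concentration tested, with specific masking by the affibody much the likeliest explanation. Bulk alone is improbable, although these images would not formally separate the two contributions. If that separation is needed, the same construct carrying a non-binding affibody would provide it, and should stain well without cleavage. A titration would be needed to quote a masking factor, but neither addition is required to conclude that cleavage switches binding on.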